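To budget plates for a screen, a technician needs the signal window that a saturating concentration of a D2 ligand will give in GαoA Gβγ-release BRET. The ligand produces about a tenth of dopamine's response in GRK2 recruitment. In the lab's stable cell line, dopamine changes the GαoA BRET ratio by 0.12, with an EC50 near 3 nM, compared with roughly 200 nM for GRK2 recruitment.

At concentration A, a ligand with dissociation constant KA and efficacy τ generates stimulus S = τA/(A + KA). A saturable sensor reports S/(1 + S), so the plateau is τ/(1 + τ).

Dopamine's large potency shift indicates that GαoA coupling greatly multiplies τ. Efficacies of 20 and 200 give 95% and 99.5%, so even weak agonists reach essentially full height.

Budget for 95-100% of dopamine's window, or nearly 0.12. Modestly raising the GRK2 percentage would badly underestimate it. Findings vary between labs, so confirm with a pilot plate including aripiprazole.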